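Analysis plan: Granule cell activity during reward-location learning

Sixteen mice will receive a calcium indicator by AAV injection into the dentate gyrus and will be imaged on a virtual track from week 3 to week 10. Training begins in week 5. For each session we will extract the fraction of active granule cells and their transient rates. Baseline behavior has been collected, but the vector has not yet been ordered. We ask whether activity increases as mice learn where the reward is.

**Indicator and dose.** We will use GCaMP6f despite its lower sensitivity. Heavy granule cell expression of GCaMP6s or jGCaMP8s can provoke generalized seizures, usually at weeks 6–8, so a simple before-and-after comparison could mistake developing epilepsy for learning. The dose will be the lowest giving usable signals in a ten-week dilution pilot with implants, whatever the promoter.

**Seizure detection.** Evidence for the safety of GCaMP6f is thin, so pilot mice and GFP controls will undergo 24–48 hours of EEG, EMG and video weekly. We will calculate 19–23 Hz power in 5-second windows stepped by 2 seconds and visually review excursions above 3 standard deviations. All imaging sessions will also be screened for very large population events showing slow build-up, rapid rise, prolonged plateau and decline. A negative imaging screen will not count as proof that a mouse was seizure-free.

**Primary comparison.** Half the mice will remain untrained. We will compare changes in activity between groups at equal times after injection. Animals with seizures will be reported and analyzed separately.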